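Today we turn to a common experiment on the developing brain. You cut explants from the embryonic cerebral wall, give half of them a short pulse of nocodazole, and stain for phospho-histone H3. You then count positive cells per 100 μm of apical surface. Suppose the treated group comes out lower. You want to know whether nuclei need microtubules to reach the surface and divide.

Look at your denominator first. Without microtubules, the wall thins and its apical surface can lengthen about 1.2–1.3-fold. The same mitoses then look roughly 20% sparser. Laboratories differ in what they find, so measure this yourself. Trace the surface between the same landmarks before and after treatment, and divide the drug's after/before ratio by the vehicle's. Multiply each treated density by that factor, and interpret only the difference that survives. A remaining deficit would fit impaired nuclear migration, but counting blocked arrivals takes live tracking, because nocodazole can also delay mitotic exit.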